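Lysine 56 of a newly made yeast histone H3 carries an acetyl group. You would expect that label to build up where fresh histones repackage a repaired DNA break, yet the trace can stay flat. Sirtuin enzymes probably remove it too fast, and inhibiting them uncovers a brief rise. Passing through a state, you see, need not mean accumulating in it.

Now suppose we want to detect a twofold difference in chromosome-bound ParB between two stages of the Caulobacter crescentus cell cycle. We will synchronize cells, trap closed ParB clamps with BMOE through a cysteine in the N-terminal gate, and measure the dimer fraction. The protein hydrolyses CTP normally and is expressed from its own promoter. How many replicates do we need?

Before calculating, notice that we are asking a temporary shape to stand for a lasting association. When molecules abandon a shape quickly, few are caught in it. Closing is our acetyl label, and reopening is our eraser. We could spend months replicating background and conclude that the stages are alike.

We know this trouble from Bacillus subtilis. Its ParB(T22C) gives scarcely any cellular dimer with all parS loading sites intact, apparently because much of the localized protein is open. Nor can you borrow the yeast trick of disabling the eraser, since hydrolysis-blocked E78Q closes largely without parS. Neither version measures loading.

Caulobacter needs its own test. Pilot ChIP-qPCR with normal ParB, measuring recovery relative to input at parS, its flanks and a distant locus. Enrichment alongside negligible dimer would confirm the suspicion. Then calculate your replicate number from the variation between independent ChIP cultures.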